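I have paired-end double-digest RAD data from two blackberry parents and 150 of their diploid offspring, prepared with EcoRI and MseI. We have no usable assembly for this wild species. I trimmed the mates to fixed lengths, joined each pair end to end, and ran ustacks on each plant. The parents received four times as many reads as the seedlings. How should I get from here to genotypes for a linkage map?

Build the shared reference by feeding your per-plant consensus sequences back into ustacks. The customary merger, cstacks, can drop most shared tags without warning, and deep libraries such as your parents are particularly exposed.

1. Extract all consensus sequences, giving each a unique name that contains its plant's identifier. Write them to one FASTQ file with a uniform, high quality score.
2. Run ustacks on that file with `-m 1`, because a single record now stands for an entire locus. For variable material like yours, begin with `-M 2 -N 4`.
3. Count the different plants in each cluster, and retain tags found in at least 50% of them.
4. Search the retained tags against themselves with blastn, and keep one representative of each group with at least 98% identity. This matters greatly in a cross. If both alleles remain, each attracts its own reads, and a heterozygote appears to be two homozygous loci.
5. Align each plant's trimmed reads with Bowtie 2 and call SNPs with GATK, requiring about eight reads per genotype. Discard SNPs flanking the point where you joined the mates, since indels create artifacts there.

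Support for this approach comes from a few plant datasets and older software, so also run cstacks with comparable settings. Nearly all its shared tags should appear in your reference, and if it already does well, you will gain little. When you subsample reads, shared tags should climb and then level off with increasing depth.

If a looser presence threshold yields fewer SNPs, look for leftover allelic duplicates. Try neighbouring mismatch and identity values, tightening them if excess heterozygosity or conflicting genotypes within tags point to merged paralogs. Finally, screen your tags for repeats, because your digest may not favour low-copy DNA as strongly methylation-sensitive digests do.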